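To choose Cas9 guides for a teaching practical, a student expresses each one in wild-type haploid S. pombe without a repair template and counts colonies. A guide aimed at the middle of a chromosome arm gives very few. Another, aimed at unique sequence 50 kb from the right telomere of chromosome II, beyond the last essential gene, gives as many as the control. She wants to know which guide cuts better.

**Is the second guide weaker?** The counts cannot tell her, because a break near a dispensable end can heal in almost every cell.

**How can it heal without a template?** The tip is lost, and degradation runs inward, sometimes about 20 kb, to a repeat that gains a new end by recombination. The target disappears.

**What should she measure instead?** She should insert a marker distal to the target, induce without selecting for it, recover colonies without induction, and replica-plate. She should subtract uninduced marker loss, confirm losses by PCR, and validate the score against directly measured cutting.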